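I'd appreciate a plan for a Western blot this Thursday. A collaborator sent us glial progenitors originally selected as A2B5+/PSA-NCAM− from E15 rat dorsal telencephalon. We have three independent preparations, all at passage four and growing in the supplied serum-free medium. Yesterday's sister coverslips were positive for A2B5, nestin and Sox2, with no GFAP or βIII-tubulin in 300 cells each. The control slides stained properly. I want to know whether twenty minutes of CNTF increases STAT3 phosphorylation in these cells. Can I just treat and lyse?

Yes, you can treat and lyse on Thursday. The time to worry about this cell source is immediately after selection, when close to 80% of the cells are postmitotic neurons with the same surface phenotype as the progenitors. Further sorting on those markers cannot help, and it takes about a week of adherent growth with bFGF and two passages to lose them.

Your cells are at passage four, and their sister coverslips lack βIII-tubulin. A count of zero in 300 puts neurons below about 1% with 95% confidence, so no further purification is called for.

1. Seed paired wells from each preparation at equal density, using the current coating and medium. Keep serum out, because it drives astrocyte differentiation.
2. Give all wells their last feed at the same time, so that fresh medium does not affect their signalling unequally.
3. Add CNTF to one well of each pair and vehicle to the other. A reasonable starting dose is 10 ng/mL. Incubate for twenty minutes at 37°C, staggering additions to keep the timing exact.
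4. Move the plates onto ice, rinse with cold PBS, and lyse in RIPA buffer containing protease and phosphatase inhibitors.
5. Clear the lysates, measure protein and load equal amounts, keeping each pair on the same gel.
6. Transfer, block and probe for STAT3 phosphorylated at Tyr705 and for total STAT3. Check loading with a total protein stain, and image within the linear range.
7. Divide phosphorylated by total signal in each lane, then compare CNTF with vehicle within each preparation. Show all three pairs, since these are your biological replicates.

Report the outcome as a response of culture-expanded progenitors, and give the passage number at lysis. The blot will not establish that cells in the embryo respond to the same degree.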